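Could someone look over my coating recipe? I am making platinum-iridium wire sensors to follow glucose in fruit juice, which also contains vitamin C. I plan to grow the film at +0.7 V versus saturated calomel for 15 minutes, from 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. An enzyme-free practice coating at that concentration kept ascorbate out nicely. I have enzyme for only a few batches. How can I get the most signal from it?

Raise the monomer to 300 mM and cut the enzyme to 1 mg/mL. A high enzyme-to-monomer ratio does not ensure good loading. At 10 mM, the film can block ascorbate just as well yet hold so little active enzyme that glucose sensitivity is some fifty times lower. At 300 mM, using a fifth of your enzyme should cost little or nothing. Results differ between laboratories, so coat several wires each way, calibrate them with glucose, and keep the recipe with the lowest ascorbate-to-glucose current ratio at your juice's concentrations.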